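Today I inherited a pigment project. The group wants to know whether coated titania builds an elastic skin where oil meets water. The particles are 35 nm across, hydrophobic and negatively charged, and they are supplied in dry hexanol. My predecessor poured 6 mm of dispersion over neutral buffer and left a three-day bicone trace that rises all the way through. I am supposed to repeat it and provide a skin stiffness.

Before calling this a skin, I need to know whether titania is simply piling up there, since the bicone would register either. Hexanol absorbs water, which could aggregate the particles and drop them onto an interface that repels them. Presaturation could hasten that, so it cannot settle the question. I am extrapolating from indirect evidence on silica in octanol and must test my own material.

I will stand dispersions in dry, partly wet and saturated hexanol, plus dry hexanol over buffer, for three days. Each vessel will match the cell's material and 6 mm oil depth. I will log haze and supernatant mass concentration loss, Δc, then estimate monolayers as ΔcH/(0.6ρd), using oil depth H, particle density ρ and diameter d. If water drives settling, I will start dry and quote stiffness only from before appreciable buildup.

I also need pendant drop tensions across several pH values, with a blank and ideally positive particles. A decrease unexplained by impurities would support adsorption. Unchanged tension, haze and no plateau would mean probable sediment, though sparse adsorption could escape detection.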